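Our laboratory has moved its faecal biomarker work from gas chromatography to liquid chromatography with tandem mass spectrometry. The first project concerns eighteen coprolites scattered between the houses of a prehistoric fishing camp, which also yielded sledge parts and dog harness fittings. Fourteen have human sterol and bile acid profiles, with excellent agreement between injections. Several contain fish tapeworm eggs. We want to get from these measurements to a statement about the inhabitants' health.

Start with how the signal forms. Faecal lipids reflect what was swallowed, what the body secreted and what gut bacteria made of both. A dog sharing human food or eating human faeces might therefore leave a human-like mixture. That explanation is untested, but coprolites with human lipids can be rich in dog DNA. A better spectrometer only measures the same ambiguous mixture more precisely.

We therefore need independent evidence. The producer sheds its own gut cells, so check host DNA in all fourteen, however human they look.

1. Surfaces collect contamination, so take about 0.25 g from the interior.
2. The DNA must be released, so bead beat for 15 minutes and digest overnight with proteinase K at 35°C.
3. Faeces carry inhibitors, so centrifuge in binding buffer at 4°C for 6–24 hours until clear, then purify on silica.
4. Host DNA is a small fraction of the total, so shotgun sequence roughly 2–4 million reads.
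5. Copies and shared sequences mislead, so deduplicate reads of at least 24 bases and assign them by lowest common ancestor against a broad database including dog, human and livestock.
6. Two hosts compete, so report dog reads (D), human reads (H) and D/(D+H). No cutoff is validated, so compare with blanks, sediment and securely attributed coprolites.
7. DNA has other routes in, so check both hosts for short fragments and terminal C-to-T damage, and consider eaten dog meat or later contamination. Gut microbiome composition provides another check.

The reporting rule follows. Agreement between lipids and authenticated DNA supports attribution. Dominant dog DNA means reporting the conflict and leaving that possibly canine specimen out of human totals. Without usable DNA, write "human-like lipid profile, producer unconfirmed." Tapeworm eggs in an unresolved piece show that the parasite was present at the camp, but cannot establish that a person carried it.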